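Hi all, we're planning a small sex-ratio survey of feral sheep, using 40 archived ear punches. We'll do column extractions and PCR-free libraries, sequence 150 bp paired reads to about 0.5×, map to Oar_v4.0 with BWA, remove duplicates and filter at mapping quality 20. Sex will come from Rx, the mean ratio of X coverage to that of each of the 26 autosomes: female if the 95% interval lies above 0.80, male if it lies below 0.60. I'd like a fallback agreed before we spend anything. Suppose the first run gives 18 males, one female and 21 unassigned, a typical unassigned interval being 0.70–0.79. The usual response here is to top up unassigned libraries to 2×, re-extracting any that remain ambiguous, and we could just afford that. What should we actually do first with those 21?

I'd first ask whether those 21 are really short of reads. Assuming a genome of about 2.6 Gb, 0.5× is nearly nine million reads, with hundreds of thousands expected on the X. Counting error is then well under 1%. Your interval mainly reflects systematic differences among the 26 autosomes, so at 2× it would probably still sit near 0.70–0.79.

Could the samples truly be intermediate? Sheep twins can exchange blood cells, but ear punches are mostly skin and cartilage, and neither chimerism nor sex chromosome mosaicism is plausible in half your animals. Contamination would need roughly equal male and female DNA in sample after sample, while sparing 18 males. Might they be rams whose Y reads land on the X, since this reference lacks a Y? The shared sequence is too limited to lift 0.50 to 0.75 readily, and it should affect your called males too.

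What stands out is that you have 18 males and 22 others, with almost no females. That looks like a ewe cluster shifted below its threshold. A read from a ewe's X only counts if its sequence was assembled and BWA can place it confidently. The X is rich in repeats, so it risks losing more reads at your quality filter while its full length stays in the denominator. Reads piling onto collapsed autosomal repeats could lower the ratio further. New reads or new extracts would go through the same reference and filter.

This explanation is testable for free. If ewes are scaled from 1.0 to about 0.75, rams should fall from 0.50 to around 0.38, still passing as male and hiding the bias. I'm fairly confident that most of the 21 are ewes, but I wouldn't relabel them on that inference alone, and dropping them could badly distort your sex ratio.

Hold the top-up money and recompute Rx for all 40 from the existing alignments, using median depth across uniquely mappable, repeat-masked windows and excluding the pseudoautosomal region. Accept the new calls provided the animals separate into two clusters about twofold apart, near 0.5 and 1.0.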